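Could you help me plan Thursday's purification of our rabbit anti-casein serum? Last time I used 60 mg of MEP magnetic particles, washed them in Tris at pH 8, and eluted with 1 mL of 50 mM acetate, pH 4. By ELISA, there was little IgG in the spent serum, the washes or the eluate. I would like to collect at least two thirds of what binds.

This pattern arises when antibody stays on densely suspended particles in weak buffer. Strengthening the acetate and thinning the slurry can help more than reducing the pH. On Thursday, use 3 mL of 0.5 M total acetate, pH 4, giving 20 mg/mL, and mix for ten minutes. Expect around three quarters back, with additional impurities, whereas 50 mM would probably return under a fifth. Other groups' outcomes are inconsistent, so first test small portions at 0.05–1 M by ELISA and SDS-PAGE, then use the lowest strength that reaches your goal.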